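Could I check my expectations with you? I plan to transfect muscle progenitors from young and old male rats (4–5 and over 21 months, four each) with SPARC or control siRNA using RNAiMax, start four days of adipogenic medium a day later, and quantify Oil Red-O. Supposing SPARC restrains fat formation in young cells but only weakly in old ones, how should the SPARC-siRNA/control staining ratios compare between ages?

RNAiMax delivers siRNA to the cytoplasm, where it usually lowers the target message within a day and keeps it down for several days, especially once cells slow their division and differentiate. That covers your roughly five-day experiment. Silencing SPARC should therefore release whatever brake it was applying, and dividing by each rat's own control takes out baseline differences in how readily the cells make fat.

I do wonder whether old cells might be silenced less well, which would also make them look less responsive. But to turn a strong response into a weak one, knockdown would have to be substantially poorer across the old cultures. These are the same cell type getting the same reagent, and siRNA at usual doses tends to be near its maximal effect, so modest differences in uptake matter little. Nor does it need cell division to work. If old cells divide more slowly, they will actually dilute it less. I see no reason to alter the prediction on that account.

So expect a higher SPARC-siRNA/control ratio in young cells. It should be clearly above 1 in young cultures, where you have removed a strong restraint, and near or only slightly above 1 in old ones, even if the old controls stain more heavily to begin with. Calculate one ratio per rat and compare the four young values with the four old ones.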